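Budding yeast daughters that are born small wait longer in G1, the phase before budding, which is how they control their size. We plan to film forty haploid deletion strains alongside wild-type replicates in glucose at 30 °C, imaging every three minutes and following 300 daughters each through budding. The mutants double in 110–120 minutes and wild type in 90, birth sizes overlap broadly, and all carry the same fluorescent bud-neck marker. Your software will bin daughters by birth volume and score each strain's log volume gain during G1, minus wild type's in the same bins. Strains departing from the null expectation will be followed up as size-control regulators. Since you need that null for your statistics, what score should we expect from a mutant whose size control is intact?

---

Zero would be the natural expectation if daughters budded on reaching a fixed volume. Cells born at the same size would then need the same gain, and slow growers would simply wait longer. But budding yeast size control is imperfect. Small daughters compensate only partly, passage through Start is probabilistic, and the interval from Start to budding behaves largely as a timer. Growth rate can therefore enter the score.

For roughly exponential growth, log volume gain equals the specific growth rate multiplied by G1 duration. Taking doubling time as a guide, the mutants grow at 90/120 to 90/110 of the wild-type rate, or 75 to 82 percent. A mutant that retains exactly the normal relationship between birth size and waiting time then gains 18 to 25 percent less in every bin. If wild type gained 0.40 natural log units, for example, that mutant would score about minus 0.07 to minus 0.10. Longer waiting could offset some of this, but reaching zero requires G1 to lengthen by 22 to 33 percent, which intact control does not guarantee.

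Could measurement problems matter as much? Birth sizes overlap broadly, so binning compares like with like, and the shared marker should affect all strains similarly. Three-minute frames add small timing errors that mostly average out. With 300 daughters, an illustrative scatter of 0.2 gives a standard error near 0.012, so the growth effect alone could sit several standard errors below zero. Because every mutant grows slowly, a zero null risks flagging most of the panel.

I would expect a negative score, roughly a fifth to a quarter of wild type's gain in the same bin, with the largest deficit among the smallest daughters. I am fairly confident of the sign and less sure of the magnitude. Set each strain's null to wild type's gain multiplied by the growth rate ratio, minus wild type's gain, using G1 growth rates measured from your films, and follow up departures from that.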